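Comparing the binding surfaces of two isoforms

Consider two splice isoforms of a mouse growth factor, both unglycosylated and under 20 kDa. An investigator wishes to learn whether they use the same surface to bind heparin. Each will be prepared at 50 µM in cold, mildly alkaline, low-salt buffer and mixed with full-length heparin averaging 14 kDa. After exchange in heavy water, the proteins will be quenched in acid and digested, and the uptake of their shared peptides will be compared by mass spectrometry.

Most people would begin by saturating both isoforms with heparin. For small proteins in low salt, however, as little as one chain per protein can lower apparent uptake throughout the sequence and badly degrade spectra and coverage. Two isoforms with different sites could then look alike.

The behavior of α1-microglobulin is a useful guide. At two proteins per chain it is widely protected, and its most protected regions lose the most coverage. At five per chain, more of the sequence is recovered and protection is confined to particular regions, the main ones losing around a third to a half of their 30-second uptake. Anticipate a similar trend in the isoforms, but verify it for each, since laboratories differ in what they find.

1. Calculate the doses. Heparin in mg/mL is protein concentration in µM multiplied by chain mass in kDa, divided by 1000 times the protein:chain ratio. The starting condition of 5:1 requires 50 × 14 / 5000, or 0.14 mg/mL.

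2. For each isoform, also prepare 2:1 at 0.35 mg/mL, 1:1 at 0.70 mg/mL, and a sample without heparin.

3. Add a control that is labeled without heparin and receives the 1:1 amount in the quench.

4. Label all samples in replicate, including a 30-second time point to capture early protection. Compare both coverage and uptake.

5. Inspect the quench control. Deterioration there shows interference after labeling, and heparin removal before digestion is then worth attempting.

6. If protection is absent throughout, establish that the isoform binds in the labeling buffer, for example by size exclusion, and then increase the heparin.

The 5:1 ratio is nominal and may need adjusting. Salt weakens electrostatic binding, so repeat the series before moving to a physiological buffer. If both isoforms show local protection and good coverage at 1:1, compare them there. Otherwise, begin the comparison at 5:1 with 30 seconds of labeling.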